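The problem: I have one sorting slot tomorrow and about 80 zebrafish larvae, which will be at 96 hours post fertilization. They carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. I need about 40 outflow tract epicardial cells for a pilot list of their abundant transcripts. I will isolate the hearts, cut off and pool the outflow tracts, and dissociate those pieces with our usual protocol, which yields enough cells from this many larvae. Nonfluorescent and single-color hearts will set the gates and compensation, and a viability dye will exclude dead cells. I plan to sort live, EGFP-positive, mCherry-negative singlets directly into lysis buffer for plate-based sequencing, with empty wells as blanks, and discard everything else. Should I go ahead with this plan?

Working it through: The step that could lose your cells is discarding everything red. Epicardium lies against myocardium over much of the heart, and dissociation can leave scraps of mCherry-labeled membrane on its cells. Real epicardial cells could then look double positive, which single-color hearts would not reveal. However, you are cutting off the outflow tracts before dissociating. From what I know of zebrafish anatomy, the bulbus at this stage has a smooth muscle wall, with myocardium confined to its base. Most of your targets therefore have no red neighbor, and the red gate should mainly remove material from the ventricular margin, which you can afford to lose.

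Could the green cells be something other than epicardium? The tcf21 reporter is also active in pharyngeal mesoderm derivatives, which would matter greatly if you were dissociating whole larvae. Isolating the hearts removes most of that tissue. An occasional stray cell remains possible, but is unlikely to dominate a list of abundant transcripts. Conversely, some epicardial cells may lack the reporter, but you are not attempting a census of subtypes.

Numbers are the next question, since the outflow tract is tiny and you have only one slot. You need about one recovered cell for every two larvae, and you already know that your protocol yields enough from this many. Sorting straight into lysis buffer avoids further losses from washing.

That leaves whether the RNA will represent those cells. A nuclear label could let bare nuclei pass as green events, but ordinary scatter gating and a DNA-binding viability dye should reject them. Dissociation may induce some stress transcripts, and 40 cells will miss rare messages, yet neither defeats a pilot aimed at the most abundant ones. Sorted droplets carry very little surrounding fluid, and your empty wells will show contamination from reagents or handling.

I am fairly confident that the dissection and gates will give you the cells you want, and none of these possibilities justifies a change. Yes, go ahead tomorrow as planned.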